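In cell-free protein synthesis with crude Pichia yeast lysate, fructose-1,6-bisphosphate (FBP) gives about twice the yield of creatine phosphate with creatine kinase (CP/CK). In gel-filtered lysate, expect CP/CK to win. Screening energy sources only in filtered lysate can therefore make you discard a good one. If you make your own Pichia lysate, your best bet is to leave it crude and use FBP, which also saves a column step and purchased kinase.

The crude and filtered rankings are not a like-for-like comparison, so differences in reporter, readout or lysate batch could explain the reversal. If filtration is responsible, it may remove small molecules that glycolysis needs to use FBP. Alternatively, CP/CK may work worse in crude lysate, perhaps because its magnesium optimum shifts. Either way, do not count on adding NAD, cyclic AMP and phosphate to rescue FBP in filtered lysate.

To prepare crude lysate, resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Bead-beat cold with 0.5 mm zirconia beads, starting with two 15-second cycles. Clarify at 1,500 g for five minutes, then 8,000 g for ten. Skip gel filtration and dialysis. Add yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

A workable reaction contains 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 141.5 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG and 1 mM DTT, alongside your usual template and T7 RNA polymerase. If you tune it, vary FBP together with magnesium, HEPES and the non-ATP nucleotides, because their effects interact. Leave out NAD, which lowers yield at 0.33 mM. Skip cyclic AMP and phosphate too, since they bring no detectable benefit at 0.15 mM and 20 mM, respectively.

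FBP's advantage is known to hold for crude Pichia pastoris DSMZ 70382 lysate making a green fluorescent protein reporter, though careful tuning of CP/CK could narrow the gap. FBP also drives luciferase synthesis in Pichia and works in Saccharomyces lysate, but check before assuming it beats CP/CK there. CP/CK remains the sensible choice when your application requires gel-filtered lysate.

If you use another yeast or are replacing an established filtered-lysate process, desalt half of one lysate, match the concentrations, and run both energy sources in both halves on one plate, in triplicate with one reporter, a few magnesium levels and no-template controls. Keep the pairing that yields most.

By default, make Pichia lysate without desalting, power it with FBP, and leave out NAD, cyclic AMP and phosphate.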